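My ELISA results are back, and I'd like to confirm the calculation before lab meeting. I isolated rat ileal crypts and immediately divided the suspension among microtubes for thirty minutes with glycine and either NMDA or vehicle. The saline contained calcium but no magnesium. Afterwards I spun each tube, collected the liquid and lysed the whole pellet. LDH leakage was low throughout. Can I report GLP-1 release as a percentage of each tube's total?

Calculate 100 × supernatant / (supernatant + pellet) from the GLP-1 amounts, just as you intended, and compare NMDA with vehicle within each isolation. Magnesium-free saline can distort this ratio in established, plated crypt cultures, because crypts may come loose and be missing when the well is lysed. Yours were in suspension from the outset, and you recovered them by spinning. There was no attachment to lose, so their hormone remains in the denominator. You need neither a correction for detachment nor a repeat with added magnesium.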